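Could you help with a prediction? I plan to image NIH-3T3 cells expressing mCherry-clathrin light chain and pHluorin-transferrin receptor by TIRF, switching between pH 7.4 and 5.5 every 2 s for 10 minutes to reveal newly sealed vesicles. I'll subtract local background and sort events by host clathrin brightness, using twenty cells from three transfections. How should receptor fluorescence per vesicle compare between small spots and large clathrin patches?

It is tempting to expect brighter clathrin structures to release brighter vesicles, since large patches hold more receptor. However, the signal surviving at pH 5.5 comes only from receptor sealed inside a new vesicle, while the rest of the patch is quenched. Large patches generally bud ordinary coated vesicles, roughly 100 nm across, often from their edges and repeatedly, rather than internalizing whole. Cargo per event therefore depends on bud size and receptor packing, which should be similar at both kinds of site. Compare within cells, since expression varies.

Expect broadly overlapping distributions, with about the same acid-resistant receptor fluorescence per vesicle from small spots and large patches.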